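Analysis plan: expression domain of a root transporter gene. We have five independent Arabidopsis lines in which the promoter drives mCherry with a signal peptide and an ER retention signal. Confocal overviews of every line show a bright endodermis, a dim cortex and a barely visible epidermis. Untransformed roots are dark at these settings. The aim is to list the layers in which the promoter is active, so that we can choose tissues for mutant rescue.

We will first establish where the signal lies within the dim cells, using thin, high-magnification sections through their nuclei and an exposure set for those cells. This construct can also yield free mCherry, which at about 27 kDa crosses plasmodesmata and mimics weak expression. All five lines would share that fault, and untransformed roots test only autofluorescence.

Each layer will be scored separately. A network with a ring around a dark nucleus will count as expression, allowing for protein inherited through division. Filled nuclei and cytoplasm without ER signal will be reported as probable receipt of mobile protein, with weak expression not excluded. Haze that ignores cell boundaries will be treated as optical spillover.

We will then plot intensity against distance from the endodermis. A decline supports movement only when the signal is nuclear and cytoplasmic. The mobile fraction has not been quantified, so we will apply no cutoff or correction.

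Finally, we will drive ER-targeted CFP from the same promoter. If the outer signal disappears at comparable sensitivity, we will consider it a probable artifact.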